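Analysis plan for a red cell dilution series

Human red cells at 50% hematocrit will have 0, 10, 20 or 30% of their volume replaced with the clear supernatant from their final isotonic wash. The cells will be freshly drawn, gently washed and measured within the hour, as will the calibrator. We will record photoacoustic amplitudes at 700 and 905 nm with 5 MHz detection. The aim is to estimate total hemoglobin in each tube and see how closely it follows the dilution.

We will use the ordinary hemoglobin calibration. Photoacoustic totals need special care when part of a suspension is replaced with spun lysate, because the reading then follows the intact cells and cannot be assumed to count released hemoglobin. Here the added liquid is isotonic wash fluid, and both samples and calibrator are fresh, intact cells. No lysis or lysate preparation is involved, so a lower reading can be taken as a lower hemoglobin concentration.

The analysis will proceed as follows.

1. We will assign the calibrator its hemoglobin concentration, Hcal, by running an aliquot on a standard laboratory analyser. The portion used for photoacoustics will remain intact.
2. We will resuspend each tube gently and measure it with the same oxygenation, temperature, stirring and geometry as the calibrator. Tube order will be randomized, and the calibrator will be read at the beginning and end to reveal drift.
3. We will average repeated pulses at each wavelength after dividing their amplitudes by fluence and receiver gain.
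4. At each wavelength, we will set the normalized amplitude equal to εO·CO + εD·CD, where εO and εD are the extinction coefficients of oxyhemoglobin and deoxyhemoglobin. Solving the pair gives CO and CD in instrument units.
5. We will calculate T = CO + CD and saturation as CO/T. Hemoglobin concentration will be Hcal × T/Tcal, where Tcal is the calibrator's total in the same units.
6. We will plot concentration against the fraction of original suspension retained. The expected values are 100, 90, 80 and 70% of the undiluted concentration. We will report slope, intercept and the spread among replicate tubes, and inspect the residuals for curvature.

A run with calibrator drift or visible settling will be repeated. All other results will be reported directly as total hemoglobin, with no lysis correction or additional lysate control.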